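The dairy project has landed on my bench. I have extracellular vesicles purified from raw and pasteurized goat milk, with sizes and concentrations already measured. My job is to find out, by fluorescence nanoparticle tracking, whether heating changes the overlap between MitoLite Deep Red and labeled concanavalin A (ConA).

Most people would pipette both labels in at once, reasoning that they bind different things. With this pair, that can wipe out most MitoLite detection, and both milks would appear to have almost no overlap.

After titrating each label against dye-only blanks, I will give MitoLite a head start: 1 µL into 10 µL of vesicles at about 1 × 10¹⁰ particles/mL in PBS, kept dark at room temperature. An hour seems a sensible guess. Then 1 µL of ConA goes in, with no wash. Around the two-hour mark, I will bring the volume to 1 mL with PBS and read it.

The evidence is too limited to assume this works for milk. I therefore want matched unstained, single-label and all-at-once tubes beside it. For each color, I will divide fluorescence counts by scatter counts and see how much of the single-label value survives dual labeling. If more is missing than replicates explain, I will delay or reduce ConA. Only then can I interpret an effect of pasteurization.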